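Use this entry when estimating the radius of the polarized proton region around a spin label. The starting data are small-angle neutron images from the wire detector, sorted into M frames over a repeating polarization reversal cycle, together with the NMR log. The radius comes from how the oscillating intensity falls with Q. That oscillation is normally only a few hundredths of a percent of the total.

1. Minimize beam leakage. The detector can oscillate with the framing, and bright spots spread this along their wires, distorting the low-Q slope that sets the radius.

2. Count matched solvent equally well, with identical microwave cycling, trigger, frames, geometry and beamstop, so that it records the same distortion.

3. Do not divide frames by a beam spot. Its variation can greatly exceed the true transmission change.

4. On a shared scale, subtract each run's cycle mean to get Z(Q,k). This removes only static background.

5. Compute C = (2/M)ΣZ cos(2πk/M) and S = (2/M)ΣZ sin(2πk/M) to reduce noise. Check bright pixels for row steps in atan2(S,C), which mark a detector effect.

6. Subtract both solvent coefficients from the sample's before fitting the radius. This is the essential correction, and both are needed because the phases can differ.

7. Refit the sample alone with a smooth Q- and time-dependent background and NMR-constrained incoherent scattering. The detector may change between runs, so report any shift in radius as systematic uncertainty.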